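A geneticist who builds a gene trap naturally expects host RNA to join its fluorescent reporter at the designed splice site. Sometimes the cell uses a hidden site farther along, cutting out the sequence between. Primers aimed at that sequence then find nothing, although the animal glows. A probe's silence may mean only that its target has taken another form.

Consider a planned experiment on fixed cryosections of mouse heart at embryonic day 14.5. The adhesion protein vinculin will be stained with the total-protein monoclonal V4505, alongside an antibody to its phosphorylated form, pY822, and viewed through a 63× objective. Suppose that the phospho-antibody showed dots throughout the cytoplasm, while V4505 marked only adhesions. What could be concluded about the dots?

Calling them background would assume that one probe sees every version of a molecule, when it needs a particular site that some versions may not offer. V4505 corresponds to the primer, and the dots to the glow that the primer cannot account for. Trusting its silence could mean rejecting most of the real signal.

In developing mouse heart, pY822 is in fact mainly punctate and cytoplasmic, and both V4505 and V9131 miss it. Their sites may be hidden by altered conformation, rather than cut out, though this is unproven. Poor overlap alone therefore cannot condemn the dots. Test them in hearts with the non-phosphorylatable Y822F mutation, whose newborns lack the puncta. Failing that, use phosphatase treatment and a second phospho-antibody as weaker checks.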